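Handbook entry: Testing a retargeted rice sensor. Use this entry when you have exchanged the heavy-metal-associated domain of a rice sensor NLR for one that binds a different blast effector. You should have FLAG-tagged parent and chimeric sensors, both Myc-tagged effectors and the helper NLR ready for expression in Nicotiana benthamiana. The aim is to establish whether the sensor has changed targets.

1. Before the first co-IP, build a sensor lacking the integrated domain by joining its flanks, because the original effector may associate with the retained regions.
2. Pull down parent, chimera and deletion against both effectors together. Any band surviving deletion does not require the domain.
3. Test the purified replacement domain by gel filtration, because co-IP cannot establish direct binding.
4. Judge the switch by cell death with the helper, including no-effector and no-helper controls. An original-effector band that survives deletion, without domain binding or death, is unproductive association and is compatible with success.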